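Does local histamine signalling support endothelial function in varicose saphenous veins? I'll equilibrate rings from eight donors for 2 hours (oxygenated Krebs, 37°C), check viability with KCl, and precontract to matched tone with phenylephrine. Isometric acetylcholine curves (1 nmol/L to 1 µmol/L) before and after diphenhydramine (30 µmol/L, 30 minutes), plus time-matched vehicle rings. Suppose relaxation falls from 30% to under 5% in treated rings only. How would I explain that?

I'll start with what separates the treated rings from their controls. The vehicle rings account for time, repeated acetylcholine exposure and fading endothelial function, while matching the precontraction accounts for starting tone. That makes the loss a real drug effect. To attribute it to histamine, though, I need H1 blockade to be the only relevant thing the drug does.

Diphenhydramine is also a competitive muscarinic antagonist, and acetylcholine relaxes these rings through endothelial muscarinic receptors, chiefly M3. That action occurs only in the treated rings, so nothing in the comparison cancels it. Is it large enough? Its muscarinic dissociation constant is roughly 0.1 to 0.5 µmol/L, so 30 µmol/L should shift the acetylcholine curve rightward by roughly 60- to 300-fold. My highest dose of 1 µmol/L would then behave like about 3 to 20 nmol/L, near the foot of the curve. That alone could take relaxation from 30% to under 5%, even if the tissue contained no histamine. Because the curve stops at 1 µmol/L, a rightward shift would also look like a lost maximum.

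I would therefore explain the result as most likely direct muscarinic blockade by diphenhydramine. It neither shows nor excludes a role for local histamine in endothelial function. To test that role, I would use an H1 antagonist with negligible muscarinic activity, such as cetirizine or fexofenadine at around 1 µmol/L, and confirm that it blocks a histamine response. I would also test endothelium-dependent relaxation with bradykinin or A23187, which bypass muscarinic receptors, and smooth muscle responsiveness with nitroprusside. If those responses survive diphenhydramine, and the selective antagonist spares acetylcholine relaxation, the loss was muscarinic blockade of an otherwise functioning endothelium.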